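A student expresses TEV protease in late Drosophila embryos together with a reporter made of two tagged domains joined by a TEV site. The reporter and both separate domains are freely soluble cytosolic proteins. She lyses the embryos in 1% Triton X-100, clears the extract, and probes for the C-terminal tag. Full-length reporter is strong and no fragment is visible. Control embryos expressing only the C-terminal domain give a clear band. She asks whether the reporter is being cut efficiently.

**1. What would most people try first?**

They would reprobe for the N-terminal tag and estimate fragment / (fragment + full-length) from unsaturated bands, reading absent fragments as little cleavage.

**2. When does that reasoning fail?**

It fails when extraction leaves a fragment behind, as may happen with secreted, matrix-binding proteins. A missing C-terminal band of embryonic Slit, for example, cannot measure cleavage. For unknown reasons, labs find it either near 80 kDa without collagenase or near 40 kDa mainly after digestion. With Slit, check your own samples for both sizes and the N-terminal fragment. Then blot the dissociation medium and insoluble pellet, and compare cells with and without collagenase.

**3. Does that concern apply to her reporter?**

No. All its forms are soluble and cytosolic, so extracellular matrix cannot retain them. She should proceed normally, diluting the control to establish her detection limit. If the N-terminal fragment is also absent, she can report little detectable cleavage and check protease expression.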